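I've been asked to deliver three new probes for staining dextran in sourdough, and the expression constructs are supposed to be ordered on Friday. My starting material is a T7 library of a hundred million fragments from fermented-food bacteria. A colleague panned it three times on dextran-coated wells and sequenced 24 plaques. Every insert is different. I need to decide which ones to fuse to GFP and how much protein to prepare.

I shouldn't order yet, because these inserts are probably background. Glycan panning may enrich only 10- to 15-fold per round, leaving a binder that began at 10⁻⁸ around one in 30,000 or rarer today. Taking odds as f/(1−f) for fraction f, log(target odds / starting odds) / log(enrichment) gives six or seven rounds to reach 10%. I'll carry the pool through eight, checking that uncertain rate with a known binder spiked into insertless phage. Then I'll choose GFP partners from recurring sequences whose purified proteins bind dextran.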